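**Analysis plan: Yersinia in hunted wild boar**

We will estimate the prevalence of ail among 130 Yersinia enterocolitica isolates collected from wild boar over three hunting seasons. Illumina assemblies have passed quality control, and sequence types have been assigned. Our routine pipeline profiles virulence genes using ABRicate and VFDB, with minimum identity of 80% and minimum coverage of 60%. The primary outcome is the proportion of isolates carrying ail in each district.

Before accepting any negative, we will process a confirmed ail-positive Y. enterocolitica genome through the unchanged pipeline. This configuration can return no ail for any carrier of the species, although it detects other virulence genes and Y. pseudotuberculosis ail, so neither will count as validation. Database versions may differ, and the control will test ours. If it fails, the pipeline's ail negatives will be discarded. All assemblies will also be annotated with Bakta, and candidates aligned to same-species ail to exclude OmpX. District prevalence will be calculated only from these confirmed calls.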